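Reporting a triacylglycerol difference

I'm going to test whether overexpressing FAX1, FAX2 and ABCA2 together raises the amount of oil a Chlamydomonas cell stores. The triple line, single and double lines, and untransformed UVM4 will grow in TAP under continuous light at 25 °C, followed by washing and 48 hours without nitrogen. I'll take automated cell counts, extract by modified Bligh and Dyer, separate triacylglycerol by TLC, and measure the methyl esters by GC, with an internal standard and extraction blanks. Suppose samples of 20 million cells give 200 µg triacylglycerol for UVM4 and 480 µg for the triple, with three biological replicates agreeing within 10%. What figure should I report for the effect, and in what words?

Dividing by 20 million cells, we get 10 pg per cell for UVM4 and 24 pg for the triple. If that comparison were wrong despite clean blanks and good standard recovery, we would look at the denominator, which neither checks.

Could the counter mistake clumps for single cells? To erase the effect, it would have to miss nearly 60% of the triple's cells while counting UVM4 correctly. That is unlikely in a shared wall-deficient background and would be obvious under a microscope.

Could the triple's cells simply be heavier? They could, and oil as a share of dry mass would then rise less. But we asked how much oil a cell stores, and a larger cell holding 24 pg still holds 24 pg. Cell mass would matter only for a claim about the oil content of biomass.

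So we report 2.4-fold, or a 140% increase: “After 48 hours without nitrogen, the FAX1/FAX2/ABCA2 overexpressing line contained 2.4 times as much triacylglycerol per cell as untransformed UVM4 (24 versus 10 pg per cell; three biological replicates).” We add the measured spread to each value and keep the words “per cell” with the figure.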